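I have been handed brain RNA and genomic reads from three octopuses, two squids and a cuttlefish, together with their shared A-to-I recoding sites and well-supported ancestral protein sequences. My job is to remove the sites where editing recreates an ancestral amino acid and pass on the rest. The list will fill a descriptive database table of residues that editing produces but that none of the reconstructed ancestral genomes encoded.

Would this filter mislead anyone? It would if we were asking whether editing is adaptive, since an ancestral G shows only past tolerance. Then I would keep every site, bound how many must prefer G if editability were worthless, and test for the implied substitutions. I would also vary species and ancestral editing calls, because labs disagree about those replacement rates.

But this table records only which residues ancestors encoded, and makes no claim about fitness. Ancestry answers exactly that. I will compare each edited residue with the reconstructions, remove the matches and send the list.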